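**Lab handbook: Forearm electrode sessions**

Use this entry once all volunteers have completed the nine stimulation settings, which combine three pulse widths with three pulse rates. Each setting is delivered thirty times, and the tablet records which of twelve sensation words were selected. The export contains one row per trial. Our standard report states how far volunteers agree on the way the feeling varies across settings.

1. Tabulate each volunteer's word proportions by setting. Omit undetected trials, which have no quality to describe.
2. Reduce each table separately to the principal components explaining 95% of its variance, centering without standardizing. This merges correlated words but affects the result little.
3. **Compute Euclidean distances between settings within each volunteer.** This step makes the biggest difference. Volunteers may record one change as "stinging" or as "pricking," so matching their words can miss much of their agreement, with or without baseline correction. Distances do not require matching words.
4. Keep the 36 values above the diagonal, because shared zeros would exaggerate agreement.
5. **Correlate those values for every pair of volunteers.** Report mean Pearson's r as agreement on relative differences, and label any word-level correlation as vocabulary overlap.
6. Jackknife volunteers for the interval, since pairs share members. For a chance level, shuffle each matrix's rows and columns together.
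7. Plot the matrices and recalculate within any clusters, since one sharp boundary can dominate the score.
8. Compare with direct difference ratings where possible, because the supporting evidence is still slight.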